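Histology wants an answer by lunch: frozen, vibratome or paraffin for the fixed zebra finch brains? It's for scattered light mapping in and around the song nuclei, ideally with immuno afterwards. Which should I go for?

Go for frozen sections, cryoprotected and collected free-floating. They scatter well, suit most antibodies, and make serial sampling through the song nuclei easy.

Here is what I'd ask histology for:

- Sink the brains in 15% and then 30% sucrose in PBS at 4°C, roughly a day each, and freeze quickly. Ice damage leaves holes that scatter light.
- Cut at 40 to 50 µm, a good compromise between signal and antibody penetration.
- Section sagittally to show HVC, RA, LMAN and Area X, including fibers running from HVC toward RA. Choose coronal if comparing hemispheres matters more.
- Collect three series in order: one for scattering, one for immuno, and one for Nissl to define nuclear borders. Store spares in antifreeze solution at −20°C.
- Mount the scattering series unstained in PBS under a sealed coverslip, with no dehydration or clearing. Image within a day or two, since drying changes the contrast.

For immuno on the very same section, mount it temporarily with a thin spacer, image it, then float it off and stain. Keep that order, because detergent extracts lipids and DAB absorbs light.

Vibratome is better if freezing damages your antigen or you can't wait for sucrose. Embed in 3 to 4% agarose and cut at 50 to 80 µm, watching for chatter marks, which can masquerade as fibers.

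Paraffin wins if you need thin sections or archival blocks, but expect shrinkage and usually antigen retrieval. Cut at 5 to 10 µm and scan with the wax still on, when scattering is strong, then dewax for immuno. Dewaxing removes much of the refractive index contrast and staining only partly restores it, so you could keep the tracts but lose fine fibers inside the nuclei. Check this on a spare finch section.

Have them cut one spare hemisphere first, and test both the imaging and your fussiest antibody. The tract from HVC to RA makes a handy positive control, since fibers inside the nuclei may have no dominant direction. If the brains have spent weeks in fixative, include retrieval in pH 6 citrate at 80°C for 30 minutes.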